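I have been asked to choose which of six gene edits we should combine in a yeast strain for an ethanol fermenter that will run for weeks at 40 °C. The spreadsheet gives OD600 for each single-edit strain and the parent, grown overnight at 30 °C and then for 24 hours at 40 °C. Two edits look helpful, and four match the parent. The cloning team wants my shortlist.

I can't drop those four yet. A heat benefit can stay invisible for a day or two after cells leave 30 °C, and the fermenter depends on what happens afterwards. I'll grow five lineages per strain, parent included, at 40 °C, reading OD600 and resetting to 0.1 in fresh medium every 24 hours. I'll allow seven passages, or more if densities keep drifting, since the delay's length is poorly established. The shortlist will come from comparing each edit with the parent, using each lineage's mean 24-hour density over the last three stable passages.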